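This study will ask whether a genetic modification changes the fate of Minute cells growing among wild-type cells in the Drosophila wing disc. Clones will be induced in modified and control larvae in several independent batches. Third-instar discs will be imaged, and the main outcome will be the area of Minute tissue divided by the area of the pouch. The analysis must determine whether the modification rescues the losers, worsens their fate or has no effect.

The customary test compares all modified discs with all controls, which confounds genotype with sex ratio. Minute coverage is lower in males, making female-rich groups look rescued and male-rich groups look enhanced.

We will therefore sex about 15 larvae of each sex per genotype from a single heat shock, with males and females sharing a vial. We will compare the sexes within each genotype, then estimate the modification's effect within each sex. If the sexes differ, separate analysis will be our first recourse. Every batch will contain same-sex controls to allow for batch variation.

Border death will be scored independently, as the fraction of loser cells within 8 µm of the clone edge that stain for cleaved Dcp-1. It can reveal a rescue that coverage misses.

We favour slower relative growth of male Minute cells as the source of the gap, but would change our view if matching developmental stage erased it or earlier stains revealed extra cell loss in males.

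We will accept a change in coverage only when it holds against controls of the same sex and batch.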